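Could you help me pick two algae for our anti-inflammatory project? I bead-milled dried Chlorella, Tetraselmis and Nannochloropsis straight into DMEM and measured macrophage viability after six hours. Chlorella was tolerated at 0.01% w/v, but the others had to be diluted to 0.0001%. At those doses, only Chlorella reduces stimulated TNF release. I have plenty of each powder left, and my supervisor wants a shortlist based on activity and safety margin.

A shortlist drawn up now could reject useful algae because they were tested at needlessly low doses. Dried biomass carries growth-medium residues, which cannot be spun or filtered out of a lysate. Removing them first can raise tolerance slightly or by orders of magnitude, so no common correction will rescue your ranking.

Remake all three extracts. Gently suspend each powder at 10% w/v in DMEM, pellet at the lowest effective speed and save the supernatant. Repeat once. Restore the starting volume, bead-mill at 4°C, confirm breakage microscopically and clear at 200 × g for 10 minutes.

Titrate washed and unwashed extracts tenfold from 1% to 0.0001% over your full exposure, refining near each threshold. Repeat the TNF assay at half each washed limit, confirm viability and then make your shortlist.

Salts are only the suspected cause, so test the washes at matching powder-equivalent doses, washing again if the last is toxic. Compare protein and pigment between fractions to detect leakage. Include the washes in the TNF assay too, since they may hold soluble active compounds.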